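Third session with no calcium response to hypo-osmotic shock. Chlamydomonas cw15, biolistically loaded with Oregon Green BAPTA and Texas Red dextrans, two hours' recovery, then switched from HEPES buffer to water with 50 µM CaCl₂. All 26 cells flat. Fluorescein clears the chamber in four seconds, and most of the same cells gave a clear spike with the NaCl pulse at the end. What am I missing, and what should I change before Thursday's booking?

My best bet is the strain. Wall-deficient cells such as cw15 can spike readily with NaCl yet stay flat under hypo-osmotic shock. Wall-membrane contacts may help sense swelling, but the wall's role is unproven, so get a walled wild type such as CC1021 or CC125 to run alongside. Your fluorescein and NaCl controls largely clear the perfusion and dye, and water with 50 µM CaCl₂ is enough for walled cells.

Run three conditions on fresh dishes, about ten cells each, starting in 300 µM calcium: walled cells with your original switch, cw15 with the same, and walled cells with a larger step. For that, acclimate for an hour in buffer plus 100 mM sucrose, then switch to tenfold-diluted, sucrose-free buffer with calcium and pH matched. Start with the first, as it is likeliest to work.

Record for five minutes at about five frames per second. Expect half or more of the walled cells to give a few brief, whole-cell spikes in the first minute. These are small, so count green/red ratio rises over 3% above baseline for at least two consecutive frames, checking unstimulated traces for false positives. Rescore your 26 cells this way too. Keep the final NaCl pulse for cw15, but walled cells often ignore it.

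Before the booking, try the steps on unloaded cells in brightfield. Look for slight swelling or faster contractile vacuole cycling, and halve the sucrose if they burst. If walled cells swell but stay flat on Thursday, try 1 mM calcium and a batch given four hours' recovery.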